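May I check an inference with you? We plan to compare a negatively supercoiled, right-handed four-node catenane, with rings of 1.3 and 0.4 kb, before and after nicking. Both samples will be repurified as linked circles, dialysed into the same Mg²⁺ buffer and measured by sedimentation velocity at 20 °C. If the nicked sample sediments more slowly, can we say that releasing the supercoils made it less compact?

Loss of a ring would also slow sedimentation, but repurifying the linked circles excludes that. The other question is whether the measurement reshapes what it measures, since a method that suppresses one source of folding can leave an opposing source in charge.

This catenane is vulnerable to that on Mg²⁺-treated mica. Adsorption removes most plectonemic crossings, and the nicked form looks more clustered, probably through a positive loop that linking promotes and negative supercoiling opposes. The loss of plectonemes, though, depends on binding to a surface. Your molecules remain in solution, where Mg²⁺ leaves them free to writhe.

You can therefore draw the ordinary conclusion. At equal mass and in the same solvent, slower sedimentation means more friction and a more expanded shape. Compare the sedimentation coefficients as planned, and report a decrease as a loss of compactness on relaxation.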